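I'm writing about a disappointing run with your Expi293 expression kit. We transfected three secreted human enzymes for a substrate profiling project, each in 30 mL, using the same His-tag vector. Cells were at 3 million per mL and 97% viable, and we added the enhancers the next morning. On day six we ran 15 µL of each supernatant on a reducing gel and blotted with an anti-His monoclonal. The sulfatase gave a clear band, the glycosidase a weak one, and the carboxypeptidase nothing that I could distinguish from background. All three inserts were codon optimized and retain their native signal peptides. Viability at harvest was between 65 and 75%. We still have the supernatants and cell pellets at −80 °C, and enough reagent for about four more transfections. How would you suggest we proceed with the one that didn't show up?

If your tag is C-terminal, the carboxypeptidase may be expressed but trimming off its own histidines, making it invisible on your blot. Poor expression or secretion is the other main possibility. Your culture conditions look fine.

Before transfecting again, blot the saved supernatant and pellet with an antibody against the enzyme, or assay activity against untransfected medium, activating first if it is a zymogen. Concentrate the supernatant tenfold for sensitivity.

Enzyme in the medium without His signal indicates tag loss, so move the tag to just after the signal peptide. Enzyme only in the pellet calls for an IgG kappa leader and a check for membrane anchors. If both are negative, resequence the plasmid.

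I'd use two transfections for redesigned constructs, sampling on days three to five, and reserve two for repeats.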